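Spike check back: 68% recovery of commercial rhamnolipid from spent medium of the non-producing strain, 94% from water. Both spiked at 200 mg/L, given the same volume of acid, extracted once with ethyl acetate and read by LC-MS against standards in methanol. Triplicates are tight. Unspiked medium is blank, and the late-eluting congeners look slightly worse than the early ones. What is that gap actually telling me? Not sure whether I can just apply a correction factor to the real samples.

The gap shows that the medium costs you about a quarter of your signal relative to water, but not whether it is lost in extraction or in the ion source. I wouldn't apply a factor yet.

My best bet is extraction loss at the wrong pH. Spent medium is buffered, so the same volume of acid may have left it well above the pH of the water. The plausible causes, in order, are:

- Product was caught in the interphase, a probably protein-rich layer between the liquids that grows with too little or too much acid. This would fit the poorer recovery of the late, more hydrophobic congeners. Measure the pH and titrate every sample to 3, correcting overshoot with NaOH. Keep any interphase in for each extraction and rinse the tube with solvent.
- Some rhamnolipid stayed in the water. Assay that layer and pool three extractions. Depleted water doesn't prove good recovery, since product can leave it without reaching the solvent.
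- Co-extracted material suppressed ionisation, which can also hit late peaks harder. Dilute further or use matrix-matched standards.

To separate these, extract blank spent medium and spike the final extract at the concentration corresponding to 100% recovery. Run it beside a fresh pre-extraction spike and your methanol standard. If the post-extraction spike reads near 100%, the loss is in the workup. If it reads around 70%, suppression explains most of it, and anything between suggests both. The ratio of the pre-extraction to the post-extraction spike is your true extraction recovery. Whatever is in neither liquid is probably in the interphase.

Although pH 3 suits minimal medium, your optimum may differ. If an interphase persists, compare organic recovery in triplicate at pH 2, 3, 4 and 5. In peptide-rich media, pH alone may not clear it.

Once it is fixed, check low, middle and high spikes spanning your samples, aiming for about 85 to 115% for each main congener. If extraction remains troublesome, skip it: dilute supernatant at least tenfold in methanol, spin and inject, rechecking for suppression.

A correction is defensible only if recovery holds steady across concentrations, batches and culture ages, and it should be specific to each congener. Tight triplicates at one level don't establish that, particularly as the producer's medium may differ. For irreplaceable extracts, standard addition corrects suppression, but cannot account for extraction losses.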